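Seeing an overactive receptor lower a signal in fly wings, you might decide that its normal job is inhibition. Yet it raises that signal in cultured cells. In the wing, the excess receptor probably takes a shared partner from the native receptor that ordinarily supplies the signal.

Likewise, a poor yield in guanidine synthesis might suggest an unreactive amine. But the base tetramethylpiperidine attacks the same intermediate, and replacing it with a noncompeting base improves the yield. In the flask, and probably in the wing, a working component seems defective because another uses what it needs.

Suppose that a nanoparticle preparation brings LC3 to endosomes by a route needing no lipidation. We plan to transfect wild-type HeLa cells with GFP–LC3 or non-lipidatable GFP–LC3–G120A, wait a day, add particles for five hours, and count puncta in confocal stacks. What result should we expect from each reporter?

Again, two users may depend on one stock, and the disadvantaged one will read low.

| Case | Stock | Suspected or known rival | What suffers |
|---|---|---|---|
| Wing | Partner | Added receptor | Native signal |
| Flask | Intermediate | Base | Intended coupling |
| HeLa | Endosomal sites | Native lipidated LC3 | G120A puncta |

Expect GFP–LC3 puncta, but G120A might stay diffuse, falsely implying that lipidation is required. This rival is built into the cell, so removing it takes genetics.

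**What to learn:** A stimulus that leaves G120A diffuse in wild-type cells can recruit it in ATG5 knockouts. Competition remains a hypothesis, and nanoparticles need their own test. Put each reporter into parental cells and knockouts verified to lack lipidated LC3. Apply vehicle, particles or a two-hour starvation control, and subtract each combination's baseline. Under our supposition, particles should recruit both reporters in knockouts, while starvation should recruit neither there.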